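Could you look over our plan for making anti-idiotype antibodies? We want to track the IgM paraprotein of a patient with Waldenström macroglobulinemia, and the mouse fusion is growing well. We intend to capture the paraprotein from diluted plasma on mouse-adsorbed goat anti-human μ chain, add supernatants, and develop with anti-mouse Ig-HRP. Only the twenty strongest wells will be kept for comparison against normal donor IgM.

Those twenty places could go to clones that never recognize the paraprotein. Anti-human μ serum can retain mouse IgM even when mouse-adsorbed, and your conjugate will report it.

Before ranking anything, add duplicate plates developed with protein G-HRP, which does not see IgM. Coat them with F(ab')2 anti-μ, since an intact goat coat would bind protein G. Prioritize plasma-dependent wells positive in both assays, and isotype those positive only in yours to recover weak IgGs. Support for this is only qualitative, so check your lot using unrelated mouse IgM with the plasma left out.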